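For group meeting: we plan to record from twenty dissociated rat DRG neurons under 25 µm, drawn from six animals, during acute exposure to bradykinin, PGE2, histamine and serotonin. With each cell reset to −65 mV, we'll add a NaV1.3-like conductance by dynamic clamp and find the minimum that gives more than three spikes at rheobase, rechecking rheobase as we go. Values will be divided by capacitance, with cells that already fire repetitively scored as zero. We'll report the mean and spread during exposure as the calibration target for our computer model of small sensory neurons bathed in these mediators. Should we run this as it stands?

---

The measurement asks how much added sodium conductance brings a neuron to repetitive firing. Dynamic clamp suits this when the cell is electrically compact and the injected current acts near the site of spike initiation. Small, freshly dissociated DRG somata meet those conditions well. The added conductance is virtual, so scarce native NaV1.3 in uninjured adult neurons is no obstacle.

The mediators could depolarise cells and alter channel availability, but resetting to −65 mV standardises the starting voltage. Added conductance will shift rheobase, which is being rechecked, and dividing by capacitance deals with cell size. Cells that already fire repetitively need no added conductance, so zero is a legitimate value, and excluding them would bias the target upward. A large share of zeros would limit the information in the mean, but sensitisation does not necessarily produce four spikes at the weakest effective stimulus, and any such cluster will be evident in the data.

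Small neurons differ in their receptors, and some will respond weakly. That would matter for a claim about responders, but the model represents small neurons bathed in this mixture, so the variation belongs in the target. Bradykinin responses desensitise, yet sensitisation by a mixture containing PGE2 should generally last through an acute measurement. The absence of a baseline would prevent a claim about how much the mediators changed excitability, whereas the stated target is only the state during exposure. Twenty cells from six animals is reasonable for an approximate mean and spread.

No identified risk seems likely to invalidate the result, so yes, the experiment can run as it stands. The model should be scored in the same way, with the same conductance kinetics, starting voltage, spike criterion and zero rule.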